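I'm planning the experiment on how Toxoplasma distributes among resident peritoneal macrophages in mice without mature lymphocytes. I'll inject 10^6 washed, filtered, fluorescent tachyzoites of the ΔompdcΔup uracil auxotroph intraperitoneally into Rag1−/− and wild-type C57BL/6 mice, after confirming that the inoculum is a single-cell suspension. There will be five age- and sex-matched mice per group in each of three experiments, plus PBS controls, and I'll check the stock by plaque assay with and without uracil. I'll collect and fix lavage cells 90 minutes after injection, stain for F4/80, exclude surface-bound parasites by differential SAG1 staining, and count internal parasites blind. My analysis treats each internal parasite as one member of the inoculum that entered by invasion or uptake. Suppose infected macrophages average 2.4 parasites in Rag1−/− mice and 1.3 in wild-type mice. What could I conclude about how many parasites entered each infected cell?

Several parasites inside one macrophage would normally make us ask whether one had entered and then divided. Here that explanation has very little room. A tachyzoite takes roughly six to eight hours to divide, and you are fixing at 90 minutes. In an experiment lasting days, you would need to ask whether the mice supply enough uracil for slow growth, especially without lymphocytes to clear the parasites. Your interval is too short for that to matter, however much uracil is available.

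Could the count mislead in another way? Confirming a single-cell suspension covers clumps, and the SAG1 stain excludes parasites on the surface. Any digested beyond recognition would be missed, so strictly you are counting those that entered and remained detectable, but that loss should be limited so early.

Your reading is therefore sound, and you should proceed as planned. Among the infected macrophages recovered, an average of about 2.4 injected parasites had entered each cell in Rag1−/− mice, against 1.3 in wild-type mice. Provided that holds across animals and experiments, report it as more entries per infected cell. It could reflect more parasites available per macrophage as easily as a difference in the macrophages themselves.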